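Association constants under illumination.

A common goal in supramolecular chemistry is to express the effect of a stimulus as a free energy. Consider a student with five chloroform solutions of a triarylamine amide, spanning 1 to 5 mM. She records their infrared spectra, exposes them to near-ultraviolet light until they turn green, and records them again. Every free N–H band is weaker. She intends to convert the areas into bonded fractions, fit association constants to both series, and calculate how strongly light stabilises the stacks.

The green colour suggests radical cations. Even a few percent can change the spectra of several times more molecules, probably by mixed-valence association. Consequently, α = 1 − A/(cℓε), the fractional shortfall in free N–H area relative to dissociated neutral molecules, only sets a ceiling on bonding. Fitting it could turn oxidation into a fictitious stabilisation energy, even after subtracting the radicals.

She should report upper bounds and withhold the illuminated constant. Absorptions near 3200 and 1566 cm⁻¹ indicate oxidation. Establishing extra assembly requires growth at 3290 and 1655 cm⁻¹ beyond dark controls, supported by scattering.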